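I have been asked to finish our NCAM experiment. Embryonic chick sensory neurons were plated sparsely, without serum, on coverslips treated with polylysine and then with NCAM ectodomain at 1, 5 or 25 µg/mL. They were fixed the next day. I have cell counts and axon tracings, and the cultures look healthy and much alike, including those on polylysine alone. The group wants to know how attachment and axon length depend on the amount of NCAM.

The healthy control bothers me. If axons grow that well without NCAM, a flat curve cannot show that it is inactive. Even sparse, serum-free cells apparently lay down enough protein in a day to hide a coating's effect. Dropping polylysine won't help, because bare glass supports growth too.

I need NCAM to be the only foothold. I'll get glass with hexagonal arrays of 5 nm gold dots, spaced 30 to 140 nm apart, and block the intervening glass with polyethylene glycol (PEG) silane. I'll put a thiol-nitrilotriacetic acid linker on the gold, load it with nickel, and bind ectodomain His-tagged at its membrane-proximal end, using 1 µg/mL in PBS overnight at 4°C. Five 15-minute washes precede plating. Assuming one protein per dot, a spacing of d nanometers gives 1.155 × 10⁶/d² molecules/µm².

The masking is inferred and findings differ among labs, so I'll test bare glass alongside, with laminin as a positive control. Above all, PEG alone must stay essentially cell-free before I plot either readout against density.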